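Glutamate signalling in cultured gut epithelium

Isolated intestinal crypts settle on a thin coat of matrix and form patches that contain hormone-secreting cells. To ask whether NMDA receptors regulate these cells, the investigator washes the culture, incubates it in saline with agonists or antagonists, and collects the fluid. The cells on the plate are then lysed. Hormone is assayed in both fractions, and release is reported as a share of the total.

The saline must keep the culture attached. Although Mg²⁺ blocks NMDA channels at resting potentials, removing it can rapidly strip established crypts from the dish. The probable explanation is that integrins require it for matrix binding, a role that calcium fills poorly. The tolerance of lines such as GLUTag does not predict the behaviour of crypts.

Cells shed during washing weaken the signal. Those shed during incubation are missing from the lysate and can therefore exaggerate fractional release.

All washes should contain 1.2 mM Mg²⁺, as should stimulations until a pilot justifies less. Carry spare cultures through the whole procedure with incubations at 1.2, 0.6, 0.3 and 0.1 mM. Select the lowest concentration that preserves crypt counts in fixed fields, LDH leakage, basal output and forskolin/IBMX responsiveness at their 1.2 mM values. Local validation is necessary because the detachment has been described only qualitatively, by one laboratory, and may not extend to embedded organoids or intact tissue.

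The price is residual block. Neuronal estimates leave only about 7% of channels unblocked at −60 mV in 1.2 mM Mg²⁺, so an absent response cannot exclude functional receptors.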